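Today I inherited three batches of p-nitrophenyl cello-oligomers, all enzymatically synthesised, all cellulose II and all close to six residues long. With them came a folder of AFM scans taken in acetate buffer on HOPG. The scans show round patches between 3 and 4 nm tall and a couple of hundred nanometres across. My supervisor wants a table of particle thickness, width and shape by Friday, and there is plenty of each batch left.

A rushed table would say that we make discs, and might send someone off to fix a sound synthesis. Graphite gives this material a round, soft appearance and poor tracking, while on mica it shows rigid sheets. The heights are too close to expose the difference, so I cannot trust these widths.

Tonight I will put each batch on about 1 cm² of newly cleaved, bare mica, using 60 µL at about 4 mg/mL in water. After 16 hours drying in room air come a deionised water rinse, gentle carbon dioxide and a nail polish barrier. When that is hard, I add about 220 µL of 50 mM sodium acetate, pH 5.0. I won't improvise a dilute, wet deposition, which is unproven.

I need minimal tapping force, a probe around 0.25 N/m and 5 nm radius, and several profiles per isolated sheet. Both scan directions and a rescan must agree.

The evidence for mica is modest, so I will compare against the old scans. My caption will read "mica-bound, dried and rehydrated".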